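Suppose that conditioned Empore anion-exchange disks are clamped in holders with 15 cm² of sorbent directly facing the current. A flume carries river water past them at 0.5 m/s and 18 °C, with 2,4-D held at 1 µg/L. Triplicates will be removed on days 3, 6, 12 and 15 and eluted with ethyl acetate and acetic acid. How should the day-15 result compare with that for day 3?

Simple proportion suggests five times the mass. That calculation, however, carries a material's early behaviour across a much longer period of service. Such extrapolations fail if the material fills up or physically changes in the meantime, because the later measurement no longer comes from an equivalent device.

Here the material is an uncovered disk, and both limits apply. Uptake slows as equilibrium approaches, so expect less than the fivefold mass. More seriously, there may be no dependable day-15 value. Under these conditions bare disks can begin losing structural integrity after roughly seven days, a fact known from experience and still unexplained. The last two sets are likely to be heavily stained and difficult to process at all, and their scatter could be mistaken for poor extraction technique.

Bare disks should therefore be confined to presence-or-absence work lasting about one to four days. For a 15-day series, fit a 0.2 µm polyethersulfone membrane, with which disks can last 16 days, and calibrate the covered sampler. Estimate its half-time before assuming proportional uptake, because for the fastest herbicides this is only six days even with the membrane.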